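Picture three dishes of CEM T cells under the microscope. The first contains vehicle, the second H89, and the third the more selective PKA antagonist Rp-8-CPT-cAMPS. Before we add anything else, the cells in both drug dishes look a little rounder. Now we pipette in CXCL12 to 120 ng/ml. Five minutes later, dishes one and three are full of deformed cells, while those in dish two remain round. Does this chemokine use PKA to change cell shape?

Most of you will say no, because H89 hits other kinases. But ask what each drug is up against. H89 faces ATP. Rp faces cAMP, and we have just changed cAMP. You learned that Gi lowers it, yet in these cells CXCL12 pushes it up within half a minute, with help from calcium. An antagonist that held at rest may now be overwhelmed.

So set up dish three again, with the same drug concentration and only 30 to 40 ng/ml CXCL12. That is the move to remember. Make sure vehicle cells still deform, and measure each dish's change from its own starting roundness. Does Rp now reduce that change?

If so, you need two more things to implicate PKA. A biosensor must show activation before deformation, and Ht31, which disrupts PKA anchoring, must inhibit too.

I should warn you that competition is an interpretation, drawn mostly from this one line. Test it by watching the biosensor in our original third dish. If PKA stays off while the cells deform, you may suspect H89's other targets.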